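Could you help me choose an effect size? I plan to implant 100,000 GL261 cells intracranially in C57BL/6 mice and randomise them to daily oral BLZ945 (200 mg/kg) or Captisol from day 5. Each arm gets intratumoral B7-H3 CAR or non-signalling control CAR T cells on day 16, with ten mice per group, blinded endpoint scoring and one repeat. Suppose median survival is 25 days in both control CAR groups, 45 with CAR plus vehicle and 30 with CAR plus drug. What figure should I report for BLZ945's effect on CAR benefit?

Report that BLZ945 cut the CAR's median survival benefit by 15 days, from 20 to 5, a 75% reduction. The benefit is 45 minus 25 days with vehicle and 30 minus 25 with drug.

Waiting until day 16 means treating larger tumours, but every group waits equally long. The delay could bias the comparison if tumours grew differently on the drug, and the identical 25-day control medians argue against that.

Give a bootstrap confidence interval for the 15 days, since medians from ten mice are imprecise, and test the drug-by-CAR interaction in a Cox model stratified by experiment.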